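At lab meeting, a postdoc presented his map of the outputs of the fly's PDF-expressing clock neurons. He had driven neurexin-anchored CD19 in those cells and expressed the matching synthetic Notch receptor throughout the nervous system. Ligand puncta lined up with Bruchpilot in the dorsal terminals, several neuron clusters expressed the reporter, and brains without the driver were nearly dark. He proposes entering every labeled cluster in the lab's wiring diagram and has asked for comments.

Hold off on the diagram. Dark controls show that labeling needs ligand, and the puncta show where ligand concentrates, but neither shows that activation requires a synapse. Neurexin-anchored ligand can mark unconnected neighbors, probably through residual protein on axons. In this circuit, they would look just like discoveries.

He should first move to the antennal lobe, where errors are visible. There he can express each candidate ligand in one sensory class, limit a neuroligin-tailed receptor to projection neurons across many glomeruli, and follow dendrites with a membrane reporter. Any construct labeling more uniglomerular neurons outside the donor glomerulus than driverless controls do should be dropped.

Synaptobrevin and syndecan fusions are the likeliest to pass. Reports from different groups disagree, however, so he should verify both, including against known non-partners of the clock cells.

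He can then remap with both and give the fraction of hemispheres showing each cluster. Synaptobrevin may be more consistent here, as syndecan can collect in somata and label the donors. Unconfirmed connections still need paired recordings or electron microscopy.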